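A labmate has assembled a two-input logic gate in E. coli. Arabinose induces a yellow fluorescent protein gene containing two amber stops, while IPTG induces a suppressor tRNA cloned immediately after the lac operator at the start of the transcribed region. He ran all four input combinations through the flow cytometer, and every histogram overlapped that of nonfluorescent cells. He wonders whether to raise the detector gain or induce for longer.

Rebuild the IPTG arm with a hammerhead ribozyme between the operator and the tRNA. At present, the operator becomes a foreign 5′ extension that can leave the suppressor wholly inactive. Although RNase P trims natural precursors, host processing may not rescue this one, and extra gain cannot reveal protein that was never made.

The operator should stay in place to preserve repression. The critical detail is that the ribozyme must cut immediately before the mature tRNA's first base. He should therefore use scarless assembly and make the ribozyme's 5′ arm complementary to the tRNA's opening bases. A processable 3′ trailer and a terminator complete the unit.

He can then repeat the four conditions with both gates. A constitutive suppressor should give fluorescence with arabinose alone, confirming that the reporter arm works. A catalytically inactive ribozyme will show whether any rescue needs cleavage. These checks matter because the remedy has not been established across promoters and tRNAs. Borrowing a natural tRNA leader might also work, but that idea is untested.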